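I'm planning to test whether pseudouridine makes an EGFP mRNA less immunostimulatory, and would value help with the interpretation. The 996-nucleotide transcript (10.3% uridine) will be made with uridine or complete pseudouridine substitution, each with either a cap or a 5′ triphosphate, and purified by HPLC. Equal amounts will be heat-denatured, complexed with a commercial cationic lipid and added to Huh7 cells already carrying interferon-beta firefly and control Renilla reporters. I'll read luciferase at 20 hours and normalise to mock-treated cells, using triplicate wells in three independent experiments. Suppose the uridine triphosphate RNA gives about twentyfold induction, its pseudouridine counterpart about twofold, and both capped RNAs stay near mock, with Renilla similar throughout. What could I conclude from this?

You could conclude that complete pseudouridine substitution makes the 5′-triphosphate RNA much less stimulatory in Huh7 cells, lowering interferon-beta reporter activity about tenfold, from twentyfold to twofold over mock. Capping also suppresses the response, and because capped uridine RNA is already near baseline, this assay cannot show whether pseudouridine adds anything to a capped transcript.

The dependence on a triphosphate fits sensing by RIG-I, the main route available for such RNA in these cells. The alternative most worth considering is that the uridine preparation simply carries more double-stranded transcription by-product. However, HPLC removes most of that, and the capped uridine RNA, purified the same way, is quiet, which argues against contamination driving the signal regardless of the 5′ end. Similar Renilla values make toxicity or general translational shutdown an unlikely explanation for the low readings. Equal amounts of RNA with the same length and charge should also be delivered comparably by the lipid, so a tenfold difference that repeats across your three experiments is good evidence of reduced immunostimulation.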